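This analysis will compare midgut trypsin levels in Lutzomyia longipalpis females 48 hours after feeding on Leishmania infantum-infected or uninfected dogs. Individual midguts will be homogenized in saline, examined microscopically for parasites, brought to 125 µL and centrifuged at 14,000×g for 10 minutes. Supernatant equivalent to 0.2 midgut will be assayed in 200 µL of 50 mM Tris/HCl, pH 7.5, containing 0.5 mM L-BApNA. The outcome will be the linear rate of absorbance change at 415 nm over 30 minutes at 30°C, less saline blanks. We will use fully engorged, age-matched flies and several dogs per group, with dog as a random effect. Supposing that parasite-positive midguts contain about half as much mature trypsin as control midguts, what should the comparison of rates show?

Let's follow what reaches the well. BApNA cleavage releases p-nitroaniline, and at a fixed substrate concentration the initial rate is proportional to active trypsin. We don't need saturating substrate for that, only little depletion, which a linear trace supports. Taking the same fraction of each midgut keeps the comparison on a per-gut basis.

Could something from the parasites inhibit the enzyme and exaggerate the drop? The spin removes intact parasites, but soluble material stays. However, a fed midgut holds roughly a microlitre or less, and we put a fifth of that into 200 µL, diluting its contents about a thousandfold or more. A weak, reversible inhibitor would largely lose its effect. A tight-binding one could survive dilution, but it would have to be present in amounts comparable to the trypsin. At 48 hours we have an early, modest parasite population facing a major digestive enzyme that is strongly induced by the meal, so that is unlikely. If we later want to argue specifically for reduced production, mixing infected and control extracts and checking that their rates add would test for excess inhibitor.

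We also have residual haemoglobin and haem, which absorb strongly near 415 nm and are absent from saline blanks. They mainly raise the starting absorbance, and a constant offset drops out of a slope. To mislead us, they would need to push the reader out of range or drift at a rate comparable to BApNA hydrolysis. With a fifth of a partly digested meal and abundant trypsin, neither is likely.

So we should see parasite-positive midguts giving about half the blank-corrected rate of controls, a ratio near 0.5 in trypsin activity per midgut. We should use the microscopy results to define that group, because including parasite-negative flies from infected dogs would probably pull the ratio towards one.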